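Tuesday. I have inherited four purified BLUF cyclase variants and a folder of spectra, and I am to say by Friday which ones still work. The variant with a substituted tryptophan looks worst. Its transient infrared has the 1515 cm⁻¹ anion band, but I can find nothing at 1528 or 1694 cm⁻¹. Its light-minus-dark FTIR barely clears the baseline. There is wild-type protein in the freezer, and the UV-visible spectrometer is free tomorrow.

I am tempted to cross it off, with the FTIR as my second witness. But what does each measurement actually exclude?

The transient data say that little lit state forms per excitation. Under a lamp, occupancy should be roughly ΦσI/(ΦσI + 1/τ), where ΦσI is quantum yield times cross-section times photon flux, and τ is the lit lifetime. If τ runs to seconds, a yield buried in the noise could still switch on plenty of enzyme.

Wouldn't the FTIR then be strong? Only if the protein started out mostly off. Anything lit-like in the dark is subtracted out. So I could have two blind spots and an enzyme with nearly wild-type efficiency. I need rates.

First I will record visible spectra, dark and then with the LED held on. I will take even a few nanometers of flavin red shift seriously, though only as a hint.

Second, and above all, I will assay all four plus wild type under uninterrupted light, whatever their spectra look like. I can read pyrophosphate release through NADH oxidation at 340 nm.

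Third, I need dark rates in absolute units. If this variant outruns wild type in darkness, a pseudo-lit population could explain its feeble FTIR, and would depress its fold activation as well.

Fourth, I will vary ATP and fit v = kcat[E][S]/(KM + [S]). My report gets kcat, KM and kcat/KM, so that a low KM cannot mask sluggish turnover.

Fifth, I will illuminate reactions without the coupling reagents, quench them, and add the reagents afterward. Those rates should match the continuous ones.

It may really be dead. There is too little evidence to give odds, and my two explanations are only hypotheses. For now my entry reads: "Light state not seen in transient IR, backbone changes small, activity still to be measured."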